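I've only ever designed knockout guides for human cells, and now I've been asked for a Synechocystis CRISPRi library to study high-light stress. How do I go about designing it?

The main change is that you're blocking transcription, so strand and position matter most.

1. Use inducible dCas9, and consider requesting the Hudson lab's published Synechocystis library before building one.
2. Choose five 20-base spacers per gene with NGG PAMs, pairing with the non-template strand early in the coding sequence. Add 500 non-targeting controls, giving about 18,000 guides.
3. Check off-targets against your substrain's chromosome and plasmids, especially the 12 bases nearest the PAM.
4. Annotate operons, because knockdown also silences downstream genes.
5. Plan for 100 transformants per guide, then 1,000 cells per guide during screening.

Induce beforehand, then compare high and normal light in triplicate over equal generations. Keep cultures dilute, since self-shading weakens the stress.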